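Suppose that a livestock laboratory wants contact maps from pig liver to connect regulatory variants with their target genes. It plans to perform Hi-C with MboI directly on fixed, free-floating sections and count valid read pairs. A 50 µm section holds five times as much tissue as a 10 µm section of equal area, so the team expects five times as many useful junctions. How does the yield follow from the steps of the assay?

1. A section of area A and thickness t contains nAt restriction sites, assuming a uniform site density n.
2. If a fraction f is cut, there are 2nAtf ends. If a fraction g of these is ligated, with two ends per junction, the junction count is J = nAtfg.
3. The yield per unit of tissue is therefore proportional to fg. Expecting a fivefold gain assumes that this product is independent of thickness.
4. In fixed mouse liver, however, MboI cuts poorly above about 10 µm, so f drops. Carrying that cutoff over to pig is an assumption that needs checking.
5. Because f belongs to a particular enzyme, micrococcal nuclease cannot estimate it. That nuclease digests mouse liver well even at 50 µm.
6. To isolate thickness, hold total tissue constant. Take equal amounts of 10, 20 and 50 µm sections from one block, fixed in 1% paraformaldehyde for 4 h at 17°C, through lysis, the full SDS treatment, Triton and MboI. Compare their de-crosslinked DNA with uncut controls on a gel.

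The laboratory should adopt 8–10 µm unless a thicker section matches the 10 µm digest and also ligates well.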